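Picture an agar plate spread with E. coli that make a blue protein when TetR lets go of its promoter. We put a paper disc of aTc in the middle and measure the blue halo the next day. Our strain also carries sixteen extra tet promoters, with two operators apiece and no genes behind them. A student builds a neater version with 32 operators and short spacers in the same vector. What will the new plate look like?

Many of you will say it looks the same, since sixteen times two is 32. But you have counted the sites without asking where they sit. Take operators out of a promoter and they become better traps for TetR. Why should that be, with no gene to transcribe? Polymerase can still start there, and it may disturb the repressor. That remains a hypothesis.

Now follow the consequences. With less TetR available, cells respond to weaker aTc, farther from the disc, so the halo should widen. Cells beyond it leak more, so the lawn becomes bluer. The centre was already fully on, so contrast drops. Trap enough repressor and you can hardly find an edge.

If you want the original halo back, use fewer operators. Build arrays of 8, 16 and 24, and plate them alongside both 32-site strains and an empty-vector control. Include plates without inducer, record background colour as well as radius, and choose the shortest array that matches.

Our knowledge here rests on a narrow set of TetR constructs. With another repressor, build both layouts and compare them.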